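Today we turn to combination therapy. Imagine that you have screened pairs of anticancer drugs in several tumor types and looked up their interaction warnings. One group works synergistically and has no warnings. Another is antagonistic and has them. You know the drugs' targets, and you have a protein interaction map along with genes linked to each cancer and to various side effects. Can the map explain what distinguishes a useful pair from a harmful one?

A quick analysis would probably label the better pairs as more toxic. You would calculate separation, s = d_AB − (d_AA + d_BB)/2, from mean nearest-neighbor path lengths between and within the target and gene sets. Yet synergistic pairs without warnings tend to be closer to both the disease genes and the toxicity genes. Closeness does not tell you risk.

Why? Perhaps their targets are numerous or central enough to be near everything. That is untested, so examine unrelated gene sets and random targets matched for count and degree. Do not assume that correction will flip the result.

Instead, follow where the targets' influence concentrates. First, take STRING edges scoring over 400 and pool both drugs' targets as seeds. Second, release a random walker that returns to the seeds half the time: p ← 0.5Wp + 0.5p₀. Here W is normalized adjacency and p₀ is uniform on the seeds. Iterate until convergence.

Third, sort the non-seed probabilities, draw a line between the curve's endpoints, and keep genes above the point farthest from it. Fourth, obtain normalized scores by positive-tailed preranked enrichment against separate disease and toxicity sets, each holding 5–500 genes.

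Fifth, compare groups within each cancer by rank-sum tests, looking both ways. Now expect disease enrichment to be higher for synergistic pairs, and general toxicity and liver injury to be higher for adverse ones. Cardiotoxicity and neurotoxicity can stay backward, so look for genes they share with the disease.

Sixth, to classify, use training folds to choose correctly directed sets and cutoffs maximizing balanced accuracy. A disease set votes +1 above its cutoff and −1 below. Toxicity votes are reversed. Average each category, average the two results, and call positive pairs effective.

Always check specificity cancer by cancer. And remember that these groups confound synergy with safety, while the evidence rests mostly on generic warnings, kinase inhibitors and taxanes.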